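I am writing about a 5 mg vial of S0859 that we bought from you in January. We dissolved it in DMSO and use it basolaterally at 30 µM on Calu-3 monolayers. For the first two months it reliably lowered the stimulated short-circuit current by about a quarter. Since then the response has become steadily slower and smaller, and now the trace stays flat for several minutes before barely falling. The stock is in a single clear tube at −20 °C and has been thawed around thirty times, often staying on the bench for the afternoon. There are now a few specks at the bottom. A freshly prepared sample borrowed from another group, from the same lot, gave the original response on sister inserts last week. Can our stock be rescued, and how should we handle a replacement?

We recommend replacing the stock. Your comparison with fresh material from the same lot points clearly to the stored solution. Most likely, the DMSO absorbed water during repeated thawing and the S0859 precipitated, lowering the dose delivered. Chemical degradation may also have contributed.

You can try warming the closed tube to 37 °C for 5 to 10 minutes, then vortexing or briefly sonicating it. However, this will not reverse degradation, and even a clear solution would need checking by HPLC against fresh material before quantitative use. Filtering out the specks will not restore the concentration.

Let the replacement vial reach room temperature before opening, and dissolve it in fresh anhydrous DMSO. A 30 mM stock gives your working concentration at 0.1% DMSO. Divide it into tightly capped, single-use aliquots and protect them from light. As a conservative guide, keep these for one month at −20 °C or six months at −80 °C, and store any powder you won't need in that time desiccated at −20 °C. Thaw each aliquot just before use, check that it is clear, and discard leftovers and aqueous dilutions.

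Please also review experiments run since the response began to slow, as those monolayers probably received less than 30 µM. Any that support a key conclusion are worth repeating.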